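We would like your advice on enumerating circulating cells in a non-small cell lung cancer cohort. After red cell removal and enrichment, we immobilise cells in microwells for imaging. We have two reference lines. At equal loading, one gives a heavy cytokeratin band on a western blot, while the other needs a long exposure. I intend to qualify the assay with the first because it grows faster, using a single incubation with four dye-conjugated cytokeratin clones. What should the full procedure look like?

The line that needs a long exposure is the one to build your assay around. Patient cells may be just as short of cytokeratin, and four direct conjugates could find as few as one in ten of them. Recognising many isoforms does little when there is hardly any protein to bind. Your fast grower would pass qualification and conceal this.

1. Get more light from each binding site with two layers. Use unconjugated CK3-6H5, AE1 and AE3, all mouse IgG1, and Alexa Fluor 488 anti-mouse IgG1. Multiple secondaries attach to every primary.
2. Pair these with CD45-PE 5B1, an IgG2a. Avoid IgG1 clones such as HI30 and J33, and avoid general anti-mouse secondaries, because either choice puts white cells in the cytokeratin channel.
3. Immobilise, fix and permeabilise. Prepare PBS containing 1% BSA, 0.05% Tween 20 and Fc receptor block as diluent, and keep incubations at room temperature.
4. Add the primaries for 30 minutes, trying 5 µg/mL first. Wash three times.
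5. Add 10 µg/mL secondary, 5B1 at about 1:11 and 0.5 µg/mL DAPI for 20 minutes. Wash three more times.
6. Image, settling concentrations, exposures and thresholds against the faint line, donor cells alone and a sample lacking cytokeratin primaries. Accept cells positive for DAPI and cytokeratin but negative for CD45.
7. Spike each line in replicate at about 10, 100 and 1,000 cells. Report 100 × detected / spiked separately for each, and confirm that counts rise in proportion to input.
8. Investigate shortfalls by counting before staining and running matched aliquots through direct and indirect stains.

Plan on still missing perhaps a quarter to a half of faint cells. Enrichment loses some, and truly negative cells cannot be stained. That estimate rests on limited cell line work, so rely on your own measurements and remember that patient material may differ.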